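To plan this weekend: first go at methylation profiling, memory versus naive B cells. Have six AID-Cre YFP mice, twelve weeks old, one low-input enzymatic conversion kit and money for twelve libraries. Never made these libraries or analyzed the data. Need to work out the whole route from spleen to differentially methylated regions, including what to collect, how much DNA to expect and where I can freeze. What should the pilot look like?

I'd make paired naive and memory libraries from each mouse, taking one pair through shallow sequencing before committing the other ten. This weekend, aim for frozen pellets. I'm assuming an EM-seq-style kit, so check its input range and stopping points.

1. Mash each spleen, lyse red cells and enrich B cells by negative selection. From live CD19+ CD138-negative CD93-negative singlets, sort switched memory as YFP+ CD38-high GL7-negative IgM-negative IgD-negative and naive as YFP-negative IgD-high CD23+. This sacrifices IgM memory, but AID-Cre can label developing cells that stay YFP+ while naive, diluting methylation differences. That varies between labs and may be minor with YFP, so check unenriched spleen: similar YFP+ percentages in CD93+ CD23+ transitional and mature non-germinal-center cells suggest mostly developmental labeling. Record isotypes and check purity.

2. Aim for 20,000 to 50,000 cells each, though unimmunized mice may give far fewer switched memory cells. Pellet in low-bind tubes and freeze at −80°C.

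3. Extract with a micro-scale kit and measure by high-sensitivity Qubit. At 6 pg per cell, 20,000 cells contain 120 ng, and you might recover half. DNA keeps at −20°C.

4. Use equal inputs, ideally 10 to 20 ng, with the unmethylated lambda and methylated pUC19 controls. Shear to about 300 bp, practicing on spare naive DNA first.

5. Ligate adapters, oxidize, denature, deaminate and amplify, keeping pairs together. You can freeze after the ligation, oxidation and PCR cleanups. Dilute the iron solution fresh and avoid bead carryover into deamination, as both affect conversion.

6. Sequence a few million reads first, looking for lambda methylation below 1%, pUC19 CpG methylation above about 95% and few duplicates. Then aim for 150 million 150 bp read pairs each, roughly tenfold usable coverage.

7. Run nf-core/methylseq, merge CpG strands and check that PCA separates the cell types. Call regions in DSS with mouse and cell type in the design, initially keeping those with at least three CpGs and a 20 percentage point difference. Expect mostly methylation loss in memory cells.

Get a sequencing quote first, since it will probably exceed the library cost. If money is tight, keep all six pairs at fivefold coverage. If cells are scarce, pool mice in twos for three paired replicates rather than widening the gate.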